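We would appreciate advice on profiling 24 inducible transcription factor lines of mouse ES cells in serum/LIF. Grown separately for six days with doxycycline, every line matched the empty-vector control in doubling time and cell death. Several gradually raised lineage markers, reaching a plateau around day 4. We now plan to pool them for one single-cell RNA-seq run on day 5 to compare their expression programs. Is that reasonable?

Yes, go ahead with day 5. Late collection causes trouble when factors drive rapid differentiation and their cells then proliferate less or die, allowing undifferentiated neighbors to overtake them. Such pools need sampling at about 24 hours. You have measured growth and death under induction for every line, over a period longer than your experiment, and none is at a disadvantage. Each should therefore hold roughly its starting share, and your marker plateau is a sound guide to timing.

Mix the lines evenly, include the empty-vector cells, and use the same medium, doxycycline dose, and passaging routine as before. After sequencing, leave the 24 induced genes out of the analysis and compute about 50 principal components. Standardize each cell's distance from the control centroid against the controls' own distances, then compare each line with controls by a Mann–Whitney test at adjusted P < 0.01. Examine which lineage and pluripotency genes go up or down, and report the number of cells per line as usual.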